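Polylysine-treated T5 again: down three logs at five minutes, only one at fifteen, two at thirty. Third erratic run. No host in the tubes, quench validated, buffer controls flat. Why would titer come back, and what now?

My best bet is reversible clumping. T5 can't multiply without host, so polylysine is probably bridging virions into aggregates that each give one plaque and break up unevenly. My quench validation only shows that free polymer is stopped. Sticking to the tube is the runner-up.

Next run, I'll use one low-binding tube per time point, quench in the tube, and plate both immediately and after a cold overnight in 0.5 M NaCl with 3% beef extract, keeping calcium present and treating controls alike. A rebound means those phage weren't killed.

I'll also spin an unquenched sample at 10,000 g for ten minutes and elute the pellet and original tube separately, to distinguish clumps from wall losses. If recovery stays poor, I'll try dextran sulfate to strip the polylysine before claiming kill.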